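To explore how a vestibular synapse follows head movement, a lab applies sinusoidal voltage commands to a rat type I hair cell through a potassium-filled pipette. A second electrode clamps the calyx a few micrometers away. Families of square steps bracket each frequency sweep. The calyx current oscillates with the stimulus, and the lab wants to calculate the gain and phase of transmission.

Gain describes a synapse only if the command acts through the hair cell. Write the presynaptic current as I = C·dV/dt + Ichannels + V/Rseal. With a good seal, the membrane terms dominate. When the seal fails, the expression approaches I = V/Rpipette, and each positive-going half cycle increases K+ delivery from the tip. The nearby calyx responds at the stimulus frequency, so even excellent phase locking proves nothing.

The test follows from the terms that disappeared. Plot unsubtracted presynaptic current against offset-corrected voltage for each sweep. Capacitance and gating produce loops and curvature, whereas an open tip gives a straight line through the origin. Confirm membrane capacity transients with ±10 mV steps around −100 mV, and look for activation and tails in the larger bracketing steps.

Those steps also provide secondary evidence from the calyx. Ejection is suggested by symmetric on/off jumps and a time constant within roughly 10% of the calyx's own relaxation after a +10 mV step. Calculate gain and phase only for sweeps that retain a presynaptic membrane throughout.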